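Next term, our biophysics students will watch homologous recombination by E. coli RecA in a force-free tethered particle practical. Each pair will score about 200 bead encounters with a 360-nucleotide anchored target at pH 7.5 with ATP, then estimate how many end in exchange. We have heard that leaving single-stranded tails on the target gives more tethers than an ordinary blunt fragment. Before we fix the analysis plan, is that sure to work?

Yes. For this protein, assay and target size, tails are a dependable choice. Blunt targets give about a third as many stable tethers at pH 6.5, and practical experience suggests that at pH 7.5 they would leave the class with hardly any.

**Material.** All pairs will receive a gel-purified target whose anchored strand has 35–40 unpaired nucleotides at each end, complementary to the invading strand. A shorter outgoing strand will cover the middle.

**Primary measure.** Students will record for 15 minutes and wash without RecA or nucleotide. Efficiency will be the number of surviving tethers divided by the number of encounters exceeding 200 ms. At roughly 10–20%, each pair should collect 20–40 stable tethers.

**Background.** A chamber without RecA will be scored in the same way. We expect 1–3%, or about two to six tethers per 200 encounters.

**Products.** A tether will count as exchanged only if its Brownian motion matches a full-duplex standard, as about two thirds should. Each pair will report efficiency, background and product count, and the class will pool its counts for the final estimate.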